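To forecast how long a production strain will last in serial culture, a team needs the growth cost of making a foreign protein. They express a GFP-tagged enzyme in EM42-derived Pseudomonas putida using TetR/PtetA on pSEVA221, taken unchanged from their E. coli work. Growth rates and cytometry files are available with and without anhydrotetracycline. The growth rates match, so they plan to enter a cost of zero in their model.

Each fluorescence reading is background plus a signal proportional to expression: F = B + kE. For modest burdens, growth is approximately μ = μ₀ − cE, where μ₀ is growth without expression and c is cost per unit expressed.

The growth difference between uninduced and induced cultures is therefore cEᵤ(R − 1), where Eᵤ is uninduced expression and R is fold induction. When R = 1, that difference vanishes however costly the protein is.

Expect just that here. This cassette can lose essentially all regulation in P. putida, even on a low-copy plasmid, so both cultures may bear the full burden.

To find R, measure B with empty-vector cells. Collect medians at zero, one and two hours with zero and full inducer, using E. coli as a positive control. Then R = (F induced − B)/(F uninduced − B).

If both populations are bright and R is near one, estimate the fractional cost as 1 − μ(construct)/μ(empty vector).

Support for this expectation is narrow, and other labs find some TetR/PtetA cassettes inducible in this species. Measure R for the actual plasmid before forecasting.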